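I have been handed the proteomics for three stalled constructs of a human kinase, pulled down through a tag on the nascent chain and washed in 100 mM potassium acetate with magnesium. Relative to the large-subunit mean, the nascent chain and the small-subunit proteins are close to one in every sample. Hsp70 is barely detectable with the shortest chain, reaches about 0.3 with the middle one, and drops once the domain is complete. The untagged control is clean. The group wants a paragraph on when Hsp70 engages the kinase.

Can I read these numbers as binding to the chain? I would hesitate if the purification had given Hsp70 somewhere new to sit. That can happen when a harsh, high-salt wash takes off the 40S and leaves the chain on a bare 60S. Proteins at the uncovered interface, such as eL24, may then loosen and look like substrates.

Here, though, the small-subunit proteins are level with the large-subunit proteins. These are intact 80S particles, as I would expect from that buffer, so the interface is still covered. I have no reason to hold up the paragraph looking for Hsp70 there.

I will do the ordinary analysis. For each replicate, I will divide Hsp70's intensity-based absolute quantification (iBAQ) value by the large-subunit mean and plot the ratio against chain length, with the untagged control alongside. The rise and fall fit a site that emerges and is then buried by folding. I will write that the data support engagement mainly while the domain is incomplete, and that cellular occupancy could be higher because some Hsp70 may dissociate during isolation.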